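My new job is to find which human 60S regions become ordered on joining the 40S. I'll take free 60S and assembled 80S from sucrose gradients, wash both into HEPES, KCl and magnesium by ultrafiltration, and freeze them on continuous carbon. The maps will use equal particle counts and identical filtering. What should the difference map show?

Unequal amounts of data could fake a difference, but the matched counts take care of that. What bothers me is withdrawing a solute from two samples that may need it unequally. If it protects only one, identical handling damages that one selectively, and the damage passes for biology.

Assembled 80S reportedly manages without sucrose. Free 60S can aggregate or lose peripheral order, possibly at the membrane or air–water interface. So I expect extra outer rRNA density in the 80S, which I could wrongly credit to subunit joining. Even a 2 Å core on carbon wouldn't clear the 60S sample.

I need to keep sucrose with the free subunits, and I'll treat the 80S alike. I'll dilute once to 12%, concentrate to about 2 µM, and dilute tenfold to 1.2% just before plunging. Where 60S density is still absent, I'll repeat with more sucrose and compare at about 6 Å. Anything that comes back without a 40S comes off my list.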